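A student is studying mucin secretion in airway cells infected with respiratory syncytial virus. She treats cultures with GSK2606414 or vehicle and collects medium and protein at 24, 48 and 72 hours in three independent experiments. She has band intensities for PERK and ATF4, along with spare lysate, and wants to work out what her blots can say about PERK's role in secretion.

A phosphoprotein band arises from the amount of protein multiplied by the fraction phosphorylated and a detection factor. Dividing by the total protein signal removes abundance, giving R = phospho/total. Comparing treatments on one blot cancels detection factors, so percent inhibition = 100 × (1 − R with drug / R with vehicle).

Nothing measured on PERK supplies R for IRE1α, and nothing measured today supplies tomorrow's value. Both gaps matter. In Zika-infected A549 cells, GSK2606414 leaves IRE1α phosphorylation intact at 24 hours yet partly suppresses it at 48 and 72. ATF4 and spliced XBP1 cannot fill either gap, because they wane there while the sensors stay phosphorylated.

It follows that she needs phosphorylated and total IRE1α beside PERK's mobility shift at every harvest. She should run paired tests on log R and inspect totals separately, since a shrinking denominator inflates R.

The Zika evidence is limited, so her airway cells may differ. If IRE1α changes, she should titrate while reading both sensors. Should no dose separate them, as with Zika, attribution requires PERK depletion or an unrelated inhibitor.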